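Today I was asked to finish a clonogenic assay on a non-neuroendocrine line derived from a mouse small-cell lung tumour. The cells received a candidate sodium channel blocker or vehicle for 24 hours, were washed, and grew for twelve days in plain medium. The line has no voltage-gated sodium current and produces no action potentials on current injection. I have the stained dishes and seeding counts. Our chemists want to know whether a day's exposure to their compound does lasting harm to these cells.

A day of channel block followed by a wash would worry me in neuroendocrine cells that fire. They can compensate for being silenced and become overactive on release, so the treatment may end up stimulating colony growth. To ask whether such cells need firing, I would have to maintain the block throughout.

This line has no spikes to silence, however, so rebound firing is not expected. Treating, washing and growing is the right test of lasting harm, and I will analyse it in the standard way.

I will count colonies of at least 50 cells on coded dishes. Plating efficiency is the number of vehicle colonies divided by the number of cells seeded. The surviving fraction is treated colonies divided by the product of treated cells seeded and that efficiency. I will calculate it for each independent repeat and give a confidence interval.

A fraction clearly below one means that the exposure reduced the cells' ability to form colonies. A tight interval around one means little lasting harm at this dose.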